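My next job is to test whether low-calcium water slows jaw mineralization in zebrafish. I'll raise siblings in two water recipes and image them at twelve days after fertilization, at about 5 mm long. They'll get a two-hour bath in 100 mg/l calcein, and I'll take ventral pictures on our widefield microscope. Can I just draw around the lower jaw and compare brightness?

Yes, a simple outline suits these fish. Whole-jaw measurements become a concern once breeding tubercles develop, because calcein stains their caps along with the bone. Those appear at about four weeks, or 7.5–9 mm. My twelve-day, 5 mm larvae are well short of that stage, so I can go straight to measuring.

I'll stain both groups in the same dye solution for the same time and rinse them identically. After anesthetizing them, I'll mount each with the jaw facing the objective at the same angle. Illumination, exposure and gain will stay fixed, at a level that leaves the brightest bone unsaturated. I'll note each larva's length so that I can see whether the water also affects overall growth.

With the filenames coded, I'll trace the lower jaw between the same landmarks in every picture and subtract nearby background from its mean intensity. That gives me one value per larva. I'll compare the two water recipes on those values, accounting for rearing tank, and report the difference as a difference in jaw labeling.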